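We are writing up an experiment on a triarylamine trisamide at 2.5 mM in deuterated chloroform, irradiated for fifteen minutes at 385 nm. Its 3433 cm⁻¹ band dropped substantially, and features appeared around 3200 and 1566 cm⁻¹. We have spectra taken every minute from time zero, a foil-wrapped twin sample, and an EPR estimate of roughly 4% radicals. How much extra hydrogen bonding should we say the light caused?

You can give a maximum, but these observations do not establish any increase. Even 4% radical cations can change the spectra of several times that many molecules, apparently by mixed-valence association with neutral neighbours. Both your new features are characteristic of such species, although they resemble red-shifted amide bands. Taking four points off the answer would therefore be invalid.

For each spectrum, evaluate α = 1 − A/(cℓε), using the 3433 cm⁻¹ area A, total concentration c, path length ℓ and the neutral monomer's integrated absorptivity ε. Then write: "Bonding was approximately X% initially and no more than Y% after irradiation, a rise of at most Y − X points, with about 4% radicals."

Next, check whether N–H loss keeps pace with the 1566 cm⁻¹ band, 820 nm absorption and EPR signal. Matching curves would implicate oxidation and test assignments that still rest on limited evidence.

Some real assembly remains possible. To claim it, show that the 3290 and 1655 cm⁻¹ bands grow more than in your equally aged, equally warmed twin, and obtain supporting small-angle scattering before the radicals decay.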